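When an intervention disturbs two processes that feed one measurement, subtraction charges the entire change to whichever process the experimenter had in mind.

Membrane-damaging amyloid clusters, for example, arise either from free protein or on existing fibrils. An inhibitor of the fibril route can also neutralise finished clusters. When the damage disappears, clusters that came from free protein are wrongly traced to fibrils.

Likewise, clodronate liposomes placed in a mouse's abdominal cavity kill the macrophages there, but travel on to destroy most of those in the liver. An outcome blamed on the cavity cells might belong to either population. Both cases call for evidence that does not depend on the original agent.

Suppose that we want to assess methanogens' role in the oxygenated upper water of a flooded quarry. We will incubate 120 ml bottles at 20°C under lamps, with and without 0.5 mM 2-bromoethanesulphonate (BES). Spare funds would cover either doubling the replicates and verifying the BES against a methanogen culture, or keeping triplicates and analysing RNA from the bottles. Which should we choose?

The first option sharpens the comparison but leaves it dependent on one agent. Showing that a blocker hits its target says nothing about what else it hits. The amyloid inhibitor and the liposomes both do their advertised jobs.

Here methanogens correspond to the fibril route or the cavity cells, and other methane sources to the unintended casualties. There is one difference: these bystanders can become more productive. BES sometimes increases methane production many-fold in lit, oxygenated lake water, with no detectable methanogen activity. That gain could conceal real inhibition, leaving us confidently dismissing methanogens.

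Choose the RNA. Measure methanogen mcrA and 16S rRNA transcripts, with their genes, at the start and end, particularly in unamended bottles. Also compare transcripts of the pigment synthesis enzymes DPOR and COR, normalised to recA. A rise under BES would warn that photosynthetic bacteria are responding, although evidence that they make the extra methane is thin. Infer a minor methanogen role if their markers are absent at adequate detection limits, and some contribution, of unknown size, if expression accompanies a fall under BES.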